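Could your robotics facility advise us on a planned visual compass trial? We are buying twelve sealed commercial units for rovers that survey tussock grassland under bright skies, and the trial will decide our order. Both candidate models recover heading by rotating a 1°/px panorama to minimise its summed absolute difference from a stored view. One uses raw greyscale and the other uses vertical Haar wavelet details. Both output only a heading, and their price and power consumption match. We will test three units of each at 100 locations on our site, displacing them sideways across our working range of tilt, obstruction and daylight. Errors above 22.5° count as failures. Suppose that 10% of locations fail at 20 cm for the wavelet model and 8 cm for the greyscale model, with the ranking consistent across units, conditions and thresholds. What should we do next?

A tolerance of 20 cm against 8 cm means that a rover could stray two and a half times as far from a stored view before reaching the same failure rate. That is a substantial advantage, so I am looking for any reason it would disappear between the trial and the survey work.

My first thought is that tussocks make difficult scenery, with nearby blades shifting quickly across the image and uneven ground tipping the horizon. Bright skies can also dominate raw intensity differences. Those would be reasons to distrust a result from another setting, but you will have tested on your own site, across your own range of tilt, obstruction and daylight.

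I then wonder about a lucky unit or a convenient definition of failure. At 100 locations, the 10% point rests on about ten failures, so I wouldn't treat either distance as exact. Still, a gap that large, with the same ranking across three units of each model and across conditions, is unlikely to be an accident. Its persistence across thresholds also removes my concern that 22.5° happens to flatter one model.

I can't tell whether the wavelets themselves deserve the credit, since sealed products may also differ in optics or exposure control. It is possible, too, that greyscale matching would catch up with better preprocessing. But you are buying each unit whole and cannot alter its processing, so neither possibility changes the order. Nor would I ask to inspect the matching curves, which the units do not expose. Heading is all your rovers will receive, and heading error is what you will have measured. With price and power equal, there is no saving to set against the poorer performance.

Given those results, I would order the twelve wavelet units without a further comparison. I would be confident that they are the better of the two for your grassland.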